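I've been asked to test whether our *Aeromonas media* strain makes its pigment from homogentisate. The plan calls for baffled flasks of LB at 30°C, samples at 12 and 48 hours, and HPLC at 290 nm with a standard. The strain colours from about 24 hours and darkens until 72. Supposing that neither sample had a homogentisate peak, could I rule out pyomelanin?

What bothers me is the long unobserved stretch between the samples. Anything that is supplied for a while and steadily removed can rise and fall entirely inside such a gap, leaving two low readings that look like a flat line. I remember this from MRI tracing, where manganese injected into mouse cortex can brighten a distant region within hours and fade by the next day, probably because clearance wins once the injection site empties.

My 12-hour sample would be like a scan before the tracer arrives, and my 48-hour sample like the next day's. Continued darkening is no reassurance, since homogentisate probably oxidizes quickly and its products carry on polymerizing without it. Two blanks are just what a pyomelanin producer could give, so I could rule out nothing.

The sample I need is the one at first visible browning. In this species homogentisate can peak then and be very low only twelve hours before or after, though that timing rests mainly on one strain. I'll watch for colour, sample immediately, and bracket the onset at six-hour intervals. I'll acidify and freeze each supernatant, and confirm any peak by spiking with standard.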